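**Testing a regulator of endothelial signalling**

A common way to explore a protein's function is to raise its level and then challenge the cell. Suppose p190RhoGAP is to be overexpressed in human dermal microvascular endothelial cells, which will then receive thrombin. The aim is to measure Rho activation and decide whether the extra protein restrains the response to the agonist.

An unchanged pull-down cannot settle this question. In HUVECs, another GAP, DLC1, blocks basal Rho activation by thrombin when overexpressed, although whole-culture lysates still show activation. For p190RhoGAP in dermal cells, such a mismatch is a possibility to test.

Record the active-Rho sensor dT-2xrGBD by TIRF in expressing and control cells before and during stimulation. Divide each trace by its own baseline, and perform pull-downs on matched cultures at the comparison time. If imaging alone reveals suppression, report inhibition at the basal membrane and retain imaging as the readout.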